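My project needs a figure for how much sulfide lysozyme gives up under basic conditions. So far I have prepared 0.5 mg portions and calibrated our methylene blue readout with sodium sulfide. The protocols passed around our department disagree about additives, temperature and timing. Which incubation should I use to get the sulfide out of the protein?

Use only 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mm zinc acetate (40 millimolar), all as final concentrations and all present before heating. Keep the capped tubes shaking at 95 °C for 45 minutes, then wash the precipitate and run your color reaction on it.

Skip any ascorbate those protocols list. Alkaline release requires no reducing agent, and this one markedly depresses recovery in NaOH at 80 °C. NaOH itself also gives more scatter than phosphate. If you must work at 80 °C, begin with an hour and extend until the signal levels off.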